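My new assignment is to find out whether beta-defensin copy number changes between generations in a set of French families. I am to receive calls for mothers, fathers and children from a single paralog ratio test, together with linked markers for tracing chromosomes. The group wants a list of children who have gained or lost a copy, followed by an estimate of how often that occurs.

First I must get multi-marker counts for parents and children alike, because my whole signal may be a difference of one copy. I will use multiplex ligation-dependent probe amplification (MLPA), with 10 cluster probes and 25 single-copy reference probes. Families will stay together in batches of 30–50, with 2-, 4-, 6- and 8-copy standards, and I will cluster at a likelihood threshold of 0.6.

The supplied calls cannot settle this alone. They count amplifiable copies, and a primer-site variant can conceal one. That is a demonstrated fault of one pseudogene-based beta-defensin test in Europeans. A hidden copy would give me the wrong total for its carrier, and I could assign the wrong counts to the family's chromosomes. Rerunning the test would just miss it again.

For now my spreadsheet will say things like "4 detected, 5 not excluded". I will not add a copy merely to make a pedigree fit. I will trace inheritance from the MLPA integers and calculate the rate using only the gains and losses they support.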